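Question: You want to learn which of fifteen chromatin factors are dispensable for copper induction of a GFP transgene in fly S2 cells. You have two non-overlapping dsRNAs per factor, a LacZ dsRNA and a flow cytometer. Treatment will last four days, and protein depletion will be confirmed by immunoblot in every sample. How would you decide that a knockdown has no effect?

Model answer: Failed knockdown is the usual worry with a negative result, but the immunoblots cover that.

The harder issue is that "no effect" means equality with a reference. A manipulated reference may already carry part of the defect, which then goes uncounted. In fungi, a strain with a gene under a repressible promoter can be impaired before any repressor is added, so switching the gene off understates its importance.

LacZ-treated cells could be such an impaired starting point. A foreign-gene dsRNA can reduce reporter expression, possibly through a single off-target match, and a factor whose loss reduces it equally would be declared dispensable.

I would therefore choose a control with no 19-nucleotide matches to fly transcripts on either strand, and run it beside untreated cells and an unrelated dsRNA, all induced identically. I would compare per-cell intensities across independent experiments, replacing a control that alone reads low. If both were equally low, I would keep them as dose-matched baselines. Only knockdowns matching both accepted controls would count as having no effect.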